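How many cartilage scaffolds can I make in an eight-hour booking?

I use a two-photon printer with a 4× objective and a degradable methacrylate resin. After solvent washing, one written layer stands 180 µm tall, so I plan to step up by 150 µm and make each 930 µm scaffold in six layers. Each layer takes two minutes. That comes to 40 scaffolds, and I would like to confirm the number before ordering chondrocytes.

Hold the order, because you may get nearer eight. A lone layer's height can overstate the usable step roughly fivefold, and overlapping layers may still shrink, warp or vanish during washing. Print blocks a few hundred micrometres tall at steps of 10–100 µm, wash them normally and measure them from the side. Take the widest step that reliably preserves shape and height, then recount your layers, since the factor depends on your setup. Don't expect more power or slower scanning to rescue 150 µm. Recover throughput by scanning faster, checking that blocks still survive.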